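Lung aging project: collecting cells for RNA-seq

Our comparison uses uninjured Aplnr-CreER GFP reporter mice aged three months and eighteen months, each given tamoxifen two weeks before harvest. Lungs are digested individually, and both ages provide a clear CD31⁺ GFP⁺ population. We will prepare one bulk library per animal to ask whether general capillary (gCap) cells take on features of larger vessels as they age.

1. Gate live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ cells, and regard them as a gCap-enriched parent. Around 4% of labeled cells in sections occupy arteries and veins, the smallest vessels may be missed, and sorted purity has not been established. Extra venous cells in old samples could produce exactly the change we are seeking.
2. Remove CD157⁺ cells, because this venous marker reaches into venules. Do not substitute ACKR1, P-selectin or CAR4, which mark mainly unlabeled cells.
3. Keep Kit-high cells to reduce arteriolar and leftover venular cells. Kit may vary gradually along a vessel, and both added stains require validation.
4. At each age, draw boundaries from fluorescence-minus-one controls and pilot-sort the parent, CD157⁻ Kit-high and rejected fractions. The rejects reveal what you are discarding.
5. Assay Slc6a2, Bst1 and Amigo2 for veins, Gja5 for arteries, and Aplnr and Kit for gCap cells. Give most weight to depletion of vessel markers you did not sort on. Sorter reanalysis only repeats the gate, and Gpihbp1 and Npr3 also occur in labeled venules. Stop tightening when contaminant signals stop declining or yield runs short.
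6. Interpret the old samples separately. Slc6a2 covers the venous subsets well in young lungs, but gCap cells can upregulate it and Vwf by eighteen months. Neither alone proves contamination, and gating until they vanish could erase a real aging effect. Check several other venous markers, and locate both transcripts in age-matched sections or single-cell profiles.
7. Sequence a pilot at single-cell resolution if possible, because this lets you count residual contaminants. If the gates fail, select gCap cells computationally from single-cell data, or report the bulk samples as gCap-enriched Aplnr-lineage endothelium.
8. Revalidate before adding any injury group, particularly an aged one. Activated gCap cells stay GFP⁺ but lower their identity markers, so Kit selection may discard them.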